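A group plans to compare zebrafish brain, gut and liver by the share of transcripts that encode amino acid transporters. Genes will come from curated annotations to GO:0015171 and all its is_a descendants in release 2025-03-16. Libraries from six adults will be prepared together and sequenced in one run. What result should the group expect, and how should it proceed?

Model answer: Batch effects are an unlikely explanation for tissue differences, since all the libraries are processed together.

The weakness is that the total includes everything filed beneath a heading. If a subcategory is filed wrongly, its correctly described members all receive a false label. The total is then most distorted wherever those members are abundant.

Zebrafish use the same ontology as other species, and their ionotropic glutamate receptors are expressed mainly in nervous tissue. To the extent that these carry qualifying annotations, the brain's share will be inflated, exaggerating its investment in transport.

The source is a faulty is_a link, which in this release makes glutamate-gated ion channels (GO:0004970) a kind of amino acid transporter. They bind glutamate and pass inorganic ions. The group should list the zebrafish genes under each descendant term, and compare each definition with actual amino acid transport. It should cut out the GO:0004970 branch, select genes by direct annotation to the retained terms, and only then sum the transcripts.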